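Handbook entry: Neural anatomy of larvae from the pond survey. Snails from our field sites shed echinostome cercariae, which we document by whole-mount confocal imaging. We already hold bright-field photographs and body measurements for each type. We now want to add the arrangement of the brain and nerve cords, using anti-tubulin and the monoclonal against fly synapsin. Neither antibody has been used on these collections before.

A larva can stain brightly even though its preparation has erased the neural signal. In schistosome cercariae, brief Proteinase K treatment often eliminates tubulin labeling of nerves while flame cells stay brilliant. It also impairs synapsin staining, probably through epitope digestion. Our starting procedure therefore avoids this customary way of opening the tegument. Its support is qualitative and comes from schistosome larvae, so check it on each new type.

1. Add one volume of 8% formaldehyde in artificial pond water to the suspension, mix vigorously for even exposure, and leave for 2 hours. Do not shorten this, because the separate roles of long fixation and SDS are unknown.
2. Remove fixative with PBSTx (0.3% Triton X-100 in PBS). Collect by settling or a spin of a few seconds to limit damage.
3. Treat with 1% SDS in PBS for 20 minutes, without Proteinase K. This is the critical choice, since it admits antibody without cleaving its target. Room temperature keeps the SDS dissolved.
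4. Rinse with PBSTx and block for about 2 hours in PBSTx plus 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20 to reduce background.
5. Apply primary overnight at 4 °C, then wash for over 2 hours to clear unbound antibody.
6. Apply fluorescent secondary (1:400–1:500) overnight at 4 °C, wash, and add DAPI. Judge success by the neuropil and cords, because cilia can shine when nerves have failed.
7. For dim nerves, try amplification, which requires no digestion. Use peroxidase-conjugated secondary (1:100) for 2 hours at room temperature, a 2-hour wash, and fluorescein tyramide (1:50).
8. On the first run, prepare a digested aliquot too, since some targets benefit. Fix for 20–25 minutes, digest for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBSTx, and post-fix for 10 minutes in 4% formaldehyde. Compare each structure separately, and prepare double stains to suit the more fragile target.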